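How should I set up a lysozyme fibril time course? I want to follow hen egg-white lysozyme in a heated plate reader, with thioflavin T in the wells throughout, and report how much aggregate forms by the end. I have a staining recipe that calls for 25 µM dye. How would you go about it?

Choose your dose by comparison with lysozyme grown without dye. With insect-derived full-length p53, 10 or 20 µM ThT during assembly lowers detected aggregation, whereas 1 µM works. For lysozyme, treat undercounting as a risk to test.

Incubate solvent-matched reactions at 0, 1, 5 and 25 µM, and read them at the endpoint. Bring all to one low ThT concentration, for example by identical pelleting, washing and restaining, then reread promptly. The sample grown without dye must give a clear signal. Keep the lowest dose that was readable initially and matches it.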